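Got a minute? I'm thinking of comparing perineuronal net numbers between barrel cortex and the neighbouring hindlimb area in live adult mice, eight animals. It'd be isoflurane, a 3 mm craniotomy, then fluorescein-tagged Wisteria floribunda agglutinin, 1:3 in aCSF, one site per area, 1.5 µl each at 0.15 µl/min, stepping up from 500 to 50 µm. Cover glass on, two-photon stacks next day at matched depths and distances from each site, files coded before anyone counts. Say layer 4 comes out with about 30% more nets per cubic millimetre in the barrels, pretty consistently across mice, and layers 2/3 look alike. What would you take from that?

I'd take it as a real regional difference: layer 4 of barrel cortex has about 30% more WFA-positive nets per unit volume than the hindlimb area, with no evident difference in layers 2/3.

I did wonder whether lectin injected into live tissue might miss nets or light up other things. To produce your result, though, those errors would have to favour one area, specifically in layer 4, mouse after mouse. You're giving both areas the same dose and comparing matched depths and distances from the injection, so incomplete labelling and signal loss should affect them much alike. The agreement in layers 2/3 also argues against one site simply getting better delivery. WFA is the standard net marker, and a coat around a soma and its proximal dendrites is easy to distinguish from vessels or diffuse matrix, with coded files keeping the scoring even.

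The pattern also fits the abundance of net-bearing parvalbumin cells in the barrels. I'd report the paired difference for each layer, with its confidence interval and the eight mice as your replicates.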